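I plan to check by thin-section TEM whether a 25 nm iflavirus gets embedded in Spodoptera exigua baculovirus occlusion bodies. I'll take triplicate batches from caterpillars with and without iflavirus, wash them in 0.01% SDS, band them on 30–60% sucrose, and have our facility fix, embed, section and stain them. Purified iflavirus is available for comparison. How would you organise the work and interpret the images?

Your comparison depends on the two sets of occlusion bodies differing only in iflavirus exposure. Covert iflavirus infection is common in S. exigua, so test both larval groups, the baculovirus inoculum and the washed batches by RT-qPCR. An infected control could hide a real difference.

Fixation, stain precipitate and beam damage can all create small spots in the matrix. These should affect both groups similarly if processed together, since both are essentially the same polyhedrin crystal. To mislead you, artefacts would have to be uniformly virus-sized and recur selectively in the positive batches, which is unlikely.

The purified virus is a less well matched reference. Negatively stained particles look quite different from particles within dense protein in a roughly 70 nm section, where the capsid may disappear and only a smaller core show. Have some embedded in gelatin and sectioned alongside. Also measure baculovirus nucleocapsids in cross-section, which are usually wider and grouped within envelopes.

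I would go ahead, processing all six coded batches together at the same section thickness. Set size and shape criteria beforehand, image randomly chosen occlusion bodies, and count candidates per area of matrix, scoring surface particles separately. Use tilted views to confirm that candidates lie within the section. Uniform interior particles of about 20–25 nm, recurring in positive batches and essentially absent from controls, would support embedding, with capsid immunogold labelling needed for firm identification. Equal counts would suggest background, while finding none would not exclude rare or poorly contrasted particles.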